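Staining brain sections from Alzheimer's model mice is meant to reveal the shape of their amyloid plaques. Yet plaques that look solid after one fixative can look hazy after paraformaldehyde and formic acid, possibly because they are too weakly secured to withstand processing. The haze is easily mistaken for biology.

Fly researchers face a related difficulty. The endings of certain neurons that keep daily time bristle with fine projections in life. These vanish on fixation, probably because such thin membranes are poorly stabilised, while the larger branches remain convincing.

Both preparations produce a believable picture that is partly their own work.

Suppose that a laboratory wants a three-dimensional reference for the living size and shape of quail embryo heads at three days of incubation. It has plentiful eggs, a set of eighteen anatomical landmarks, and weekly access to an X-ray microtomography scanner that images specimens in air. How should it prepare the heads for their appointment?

Once again, something soft will be seen only after preservation. The head, like the plaque, may take a form that depends on the recipe, and recognisable anatomy offers no more assurance than the fly's surviving branches. The likely result is an undersized reference. Remedies don't transfer, either: Bouin's solution, which serves plaques well, can badly shrink embryos.

In day 10.5 mouse heads, it can remove 26–27% of linear size, well past the familiar allowance of 10–20%. Fresh size is then roughly the measurement divided by 0.735. Formaldehyde–glutaraldehyde mixtures lose only 2–8%, but the one that best keeps size can deform most in air.

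Laboratories have had mixed results, and quail must be checked directly. Begin with 4% formaldehyde plus 5% glutaraldehyde overnight, followed by an hour in iodinated contrast agent. Photograph the same embryos, submerged in the same position, when fresh, fixed and scanned. Divide later measurements by the fraction of size retained, and superimpose each head's landmarks on its fresh ones to judge whether its shape has held.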